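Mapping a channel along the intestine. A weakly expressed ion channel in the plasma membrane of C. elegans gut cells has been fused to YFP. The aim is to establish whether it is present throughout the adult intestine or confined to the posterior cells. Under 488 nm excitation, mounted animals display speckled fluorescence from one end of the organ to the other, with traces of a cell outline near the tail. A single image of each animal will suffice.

The speckles largely come from the gut's own granules, which extra detector gain amplifies equally. Instead, cover rinsed adults with 95°C water for several seconds to a minute, then cool and mount them. This treatment needs no chemicals and almost extinguishes intestinal autofluorescence at 488 and 561 nm, while usually sparing the intensity and distribution of membrane-anchored fusions. It degrades soluble, peripheral membrane, mitochondrial and nuclear interior signals, and makes the lumen tubular. Because validation remains sparse, compare every reporter with unheated, living siblings under identical imaging conditions before interpreting an absence.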